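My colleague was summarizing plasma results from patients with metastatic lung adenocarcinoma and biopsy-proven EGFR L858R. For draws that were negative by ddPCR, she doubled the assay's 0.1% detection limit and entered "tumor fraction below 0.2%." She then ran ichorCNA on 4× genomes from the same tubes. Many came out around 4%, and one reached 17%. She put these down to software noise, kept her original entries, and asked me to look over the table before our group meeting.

The entries need changing. Her conversion holds only if the tumor DNA in plasma carries L858R at the assumed proportion and the assay detects it. An earlier biopsy guarantees neither, so the 17% draw could be real.

Copying in every ichorCNA value would also be premature. The cluster around 4% may be a floor, which can persist with deeper coverage and low-purity settings. Other datasets run down to zero, even when tumor DNA is present, so she cannot borrow a cutoff.

She should put two control groups through her pipeline: healthy donors not used for normalization, and patients whose low burden is supported by separate evidence. The second group matters because donors can look reassuringly clean while patient samples plateau. Draws overlapping those controls should be entered as unquantifiable.

If 17% stands well clear, she should flag a possible ddPCR miss and examine the biopsy's copy number profile, adjacent draws and scans. Matching gains and losses would support tumor origin, although they would not establish why the mutation went undetected.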